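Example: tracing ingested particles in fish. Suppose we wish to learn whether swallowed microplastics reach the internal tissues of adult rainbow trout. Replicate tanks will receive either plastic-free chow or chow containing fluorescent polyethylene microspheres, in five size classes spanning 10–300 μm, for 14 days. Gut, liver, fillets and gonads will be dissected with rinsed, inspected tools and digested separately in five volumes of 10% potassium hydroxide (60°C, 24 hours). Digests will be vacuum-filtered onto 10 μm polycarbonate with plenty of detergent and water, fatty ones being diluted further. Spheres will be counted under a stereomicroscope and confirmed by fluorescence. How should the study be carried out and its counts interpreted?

Let's follow a sphere. Once swallowed, it travels with the food for a day or a few days and most likely leaves in the faeces. To reach liver, muscle or gonad, it must cross mucus and epithelium, which is difficult at 10 μm and very unlikely at hundreds.

Suppose it does cross, and we digest that tissue. It spends a day in hot alkali, but polyethylene has no ester or amide bonds to hydrolyse, and 60°C is well below its melting range. Its embedded dye is largely sheltered. Fat around it turns partly to soap, which detergent and dilution carry through the filter. A sphere of 125 μm or more cannot follow through 10 μm pores. It may float or cling to the funnel, but generous rinsing brings it down. To produce a false absence, we would have to lose nearly every sphere, which is implausible here. Only those right at 10 μm might slip through.

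Could a gut sphere hitch a ride into another tissue during dissection? It could, but clean tools and separate digests make that minor, provided we rinse the skin and remove the gut intact.

We can therefore proceed as planned, sampling soon after the last feeding, running blanks and spiking spare tissue to quantify recovery by size. We should expect spheres in exposed guts and few or none elsewhere. Gut counts show ingestion, and clean internal tissues mean no detectable translocation at these sizes over 14 days, without addressing smaller particles.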